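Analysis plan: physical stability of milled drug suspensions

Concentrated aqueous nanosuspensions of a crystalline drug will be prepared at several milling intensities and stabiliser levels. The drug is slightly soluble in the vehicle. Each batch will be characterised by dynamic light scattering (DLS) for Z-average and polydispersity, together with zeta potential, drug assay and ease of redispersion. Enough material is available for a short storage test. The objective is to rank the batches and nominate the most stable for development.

The usual analysis favours the smallest size and least drift, which can nominate a batch that has already recrystallised. DLS describes the prevailing nanoparticles in a dilution, and sparse needles can settle or escape sampling. Zeta potential and redispersion address aggregation and caking, while assay counts crystals of any size. Fine particles also dissolve more readily and feed larger crystals, especially when warm. Microscopy will therefore precede any ranking.

1. Each fresh batch will be redispersed and examined undiluted at 200× and 500×. We will photograph a fixed number of fields, keep slides from drying, and score needles longer than 2 µm as present or absent.
2. Positive batches will be reported as initial failures and excluded from the storage analysis.
3. The remainder will be stored sealed for ten days at room temperature and 40 °C, then examined again. Accompanying DLS samples will be diluted in drug-saturated solution filtered at 0.1 µm.
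4. Needles will disqualify a batch regardless of its other results. Where images are missing, we will report only the size change and state that crystal growth was not assessed.
5. Only needle-free batches will be ranked. The nominee will be confirmed in independent preparations and in the final vehicle.
6. If none passes, we will try gentler milling and more steric polymer, then repeat the screen.

Given enough passes and failures, we will fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is initial diameter. The midpoint, −a/b, will be reported with its uncertainty. A negative b indicates greater risk in finer batches, although size may be confounded with milling regime.

Evidence for this screen is narrow, so no size threshold will replace inspection. Needles will be identified by appearance only, and a pass will not establish shelf life.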